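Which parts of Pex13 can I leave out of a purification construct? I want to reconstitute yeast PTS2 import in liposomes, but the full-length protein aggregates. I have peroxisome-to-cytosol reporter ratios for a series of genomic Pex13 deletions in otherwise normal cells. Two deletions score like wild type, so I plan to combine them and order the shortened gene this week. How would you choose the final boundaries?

Hold the order, because those ratios do not yet show that either segment is expendable. Cells can have enough spare Pex7 to deliver PTS2 cargo even when this carrier recycles badly. You could build your whole reconstitution around a defective protein.

Retest wild type, both deletions and the combined deletion with less Pex7. Insert a tetracycline-responsive riboswitch immediately upstream of its start codon and try 250 µM tetracycline throughout induction. Aim for about a tenth of native abundance, matched between strains by immunoblot. That target is only lightly supported, so back off if wild-type import fails. Measure PTS2 and PTS1 ratios at both levels alongside pex7Δ. If only PTS2 import falls behind wild type, the segment is required when carrier is limiting.

Also check for stranded Pex7 at native expression. Clear lysates at 2,000g, pellet at 20,000g, and compare pellet with total. An excess that depends on Pex18/Pex21, but largely persists without PTS1 receptors, suggests failed return.

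Draw your boundaries to retain any segment whose removal fails either test.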